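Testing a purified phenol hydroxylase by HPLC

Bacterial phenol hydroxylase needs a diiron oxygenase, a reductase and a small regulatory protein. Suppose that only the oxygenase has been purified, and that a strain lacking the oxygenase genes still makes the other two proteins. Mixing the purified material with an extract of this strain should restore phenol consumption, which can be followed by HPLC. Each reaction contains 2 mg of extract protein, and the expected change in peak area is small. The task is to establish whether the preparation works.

The natural first move is to add plenty of oxygenase. This can slow the whole reaction until good enzyme appears dead, probably because the surplus ties up the extract's scarce partner proteins. Begin instead near 0.1 mg of oxygenase per mg of extract protein, here 0.2 mg. Hold the extract constant and test 0.05, 0.1, 0.2 and 0.4 mg, subtracting the rate of extract alone. Judge activity where the rate rises in proportion to dose. The starting ratio comes from a related enzyme, for which 2.5 times as much can already fail, so locate the useful range afresh.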